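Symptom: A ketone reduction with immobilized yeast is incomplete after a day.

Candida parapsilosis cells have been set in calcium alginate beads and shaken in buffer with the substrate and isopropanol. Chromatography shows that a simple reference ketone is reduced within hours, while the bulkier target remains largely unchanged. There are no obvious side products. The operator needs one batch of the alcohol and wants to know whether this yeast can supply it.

Reporting the target as a poor substrate would blame the yeast for a limit that may belong to the beads. The gelling ion affects catalysis, and fresh zinc alginate beads can take a sluggish ketone substantially further than calcium beads, sometimes by tens of percentage points. A fast reference hides this because it levels off at about the same conversion in either gel.

Try zinc first for a single batch. Neither its reputation for toxicity, the long cure, nor an amine in the substrate is a reason to skip it.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. Add 4 g lyophilized cells in 20 mL water and stir for an hour.
3. Drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, making 1.5–2 mm beads.
4. Cure for 12 hours and wash three times with 50 mM Tris, pH 7.5.
5. Shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM target ketone and 4% v/v isopropanol at 30 °C.
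6. Run free cells at identical biomass and ketone concentration, so that a loading difference is not mistaken for a benefit of entrapment.
7. Measure conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess before scaling up.

Zinc may support the yeast's zinc-dependent carbonyl reductase or change gel permeability, but the cause is untested. That enzyme also regenerates NADH from isopropanol, so cell survival may matter little.

Prefer calcium for extended reuse, since zinc beads lose their lead after a few cycles. The evidence is thin and the recipe is unoptimized, so let your own comparison decide. Do not assume the same ranking with glucose-driven regeneration or zinc-independent reductases.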